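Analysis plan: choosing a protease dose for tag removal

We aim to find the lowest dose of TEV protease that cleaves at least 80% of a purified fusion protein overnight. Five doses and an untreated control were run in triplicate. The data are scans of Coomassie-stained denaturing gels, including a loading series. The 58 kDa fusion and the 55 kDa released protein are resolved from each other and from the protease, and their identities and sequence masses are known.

Cleavage will be calculated by routine densitometry. Band proportions need separate calibration when they come from an antibody, which may respond unequally to a precursor and a product bearing the same epitope. Our bands were measured with a general protein stain, so that source of error is absent, and the existing scans are sufficient.

We will subtract local background and use the loading series to confirm linearity. Because staining roughly follows protein mass, each intensity will be divided by its sequence mass. With P as the released protein's intensity and F as the fusion's, percentage cleaved will be 100 × (P/55)/(P/55 + F/58). The two forms share nearly all their sequence, so their dye binding per unit mass should be similar. The protease and any visible free tag will be excluded.

The untreated control will show whether any product was present beforehand. We will report the mean and standard deviation at each dose, and select the lowest dose at which all three replicates reach 80%.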